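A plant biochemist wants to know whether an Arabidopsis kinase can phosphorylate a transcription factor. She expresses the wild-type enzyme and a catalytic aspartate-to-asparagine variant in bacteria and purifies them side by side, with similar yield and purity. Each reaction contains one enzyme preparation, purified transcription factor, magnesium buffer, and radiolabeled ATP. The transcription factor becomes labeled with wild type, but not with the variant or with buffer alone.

The ordinary reading is correct: the kinase phosphorylates this protein in vitro.

A lone inactive mutant becomes misleading when its failure to restore a cellular function is blamed on lost catalysis. Such a protein may also have lost binding or regulatory functions. PKCα D463N, for example, is primed but binds ATP over 1,000-fold more weakly than wild type and behaves abnormally in cells, while the equally inactive D463H mimics or exaggerates wild type. Rescue experiments therefore call for several substitutions with measured ATP affinities. Reports vary between laboratories, so check your own kinase when attempting one.

Here, however, the readout is phosphate transfer itself, among purified components. The variant serves to reveal contaminating activity carried through purification, and it does that job whether or not it binds ATP normally.

Proceed with the existing control. Subtract the buffer background, normalize labeling to the amount of substrate loaded, and repeat with independent preparations at a time point within the linear range. A second substitution is unnecessary for this claim.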